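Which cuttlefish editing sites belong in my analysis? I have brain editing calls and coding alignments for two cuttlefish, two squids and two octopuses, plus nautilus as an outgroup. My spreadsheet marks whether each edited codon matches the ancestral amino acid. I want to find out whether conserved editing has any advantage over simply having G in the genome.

Include matches and nonmatches alike. A match shows that G used to be acceptable, which fits both adaptation and compensation.

Count strong (above 10%) recoding and synonymous ancestral sites, N and S, and weak (below 5%) equivalents, Nw and Sw. Without any advantage, at least NG = N − S × Nw/Sw prefer G. Test whether replacements fall significantly below NG × RS + (N − NG) × RN, using background synonymous (RS) and nonsynonymous (RN) A-to-G rates.

Groups still disagree on whether recoding sites turn over faster or slower than synonymous edited ones, so check your sensitivity to species choice and ancestral editing calls.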